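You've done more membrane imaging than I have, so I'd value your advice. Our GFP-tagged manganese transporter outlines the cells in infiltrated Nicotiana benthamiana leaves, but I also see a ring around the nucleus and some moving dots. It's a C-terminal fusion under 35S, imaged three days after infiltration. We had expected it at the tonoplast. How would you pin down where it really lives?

My best bet is that much of your fusion is in the ER, which is continuous with the nuclear envelope, and that the dots are Golgi or endosomes. Overexpression could be holding up a tonoplast protein, but some manganese transporters really do work in these compartments.

I'd first repeat with Agrobacterium at an OD600 of 0.05 to 0.1, without p19, and image at 36, 48 and 72 hours, choosing the dimmest cells. Co-express red markers one at a time and scan sequentially:

- For ER, use mCherry-HDEL. Look for a polygonal network just beneath the cell surface and a complete, tight nuclear ring.
- For tonoplast, use γ-TIP or VAMP711. This membrane can mimic a nuclear ring, but passes only on the vacuolar side of a nucleus lying against the wall.
- For the dots, start with the Golgi marker ManI, then try SYP61 for the trans-Golgi network and ARA7 for prevacuolar compartments. Switch channels line by line, as movement spoils the overlap.
- For plasma membrane, use PIP2A or image within minutes of applying FM4-64. This signal passes between the nucleus and the wall.

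The quickest direct test for tonoplast is to make protoplasts from the infiltrated patch and release their vacuoles by gentle osmotic lysis. A smooth fluorescent rim on free vacuoles is good evidence.

If it remains in the ER at low expression, try an N-terminal fusion under UBQ10 or the native promoter, since your tag may mask a sorting signal. Use monomeric GFP, and check on an anti-GFP blot that the fusion is intact. Warm those samples at 37 °C, because boiling often aggregates transporters.

The result I'd ultimately trust is localisation in a stable line where the native-promoter fusion rescues the mutant. Meanwhile, rescue of manganese-sensitive pmr1 yeast can show that a tagged exporter still works.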